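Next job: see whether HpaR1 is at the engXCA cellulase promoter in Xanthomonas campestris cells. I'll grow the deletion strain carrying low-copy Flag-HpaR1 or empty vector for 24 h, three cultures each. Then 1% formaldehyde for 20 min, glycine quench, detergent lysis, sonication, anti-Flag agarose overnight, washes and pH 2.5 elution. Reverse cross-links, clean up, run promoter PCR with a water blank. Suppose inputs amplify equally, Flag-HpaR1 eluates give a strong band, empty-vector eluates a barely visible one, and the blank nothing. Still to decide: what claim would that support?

Promoter DNA can reach the eluate either attached to Flag-HpaR1 or by sticking to agarose, antibody or cross-linked debris. The empty-vector samples undergo the same fixation, washes and acid elution from equal inputs, so their barely visible band measures the second route. That background is far too small to explain the strong band, and the blank excludes contaminated PCR reagents.

HpaR1 itself could also be cross-linked to DNA indiscriminately, which the empty vector cannot reveal. However, fleeting contacts are captured inefficiently and low-copy expression limits excess protein, making this a less likely source of a strong signal. Amplifying a distant coding region from the same eluates would directly establish preference for the promoter. Sonication leaves fragments of roughly several hundred base pairs, so the cross-link may lie beside the amplified sequence.

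The result would support the claim that Flag-HpaR1 associates with the engXCA promoter region in living cells under these 24-hour growth conditions. It would not by itself define the binding site, distinguish direct DNA contact from recruitment by another protein, or show an effect on transcription.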